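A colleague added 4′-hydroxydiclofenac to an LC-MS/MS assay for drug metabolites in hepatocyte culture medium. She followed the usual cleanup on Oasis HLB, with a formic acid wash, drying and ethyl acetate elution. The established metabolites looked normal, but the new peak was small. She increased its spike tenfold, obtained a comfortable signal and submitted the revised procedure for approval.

Approval should wait, because the larger spike leaves sensitivity in real cultures unchanged. This metabolite is a phenolic acid, and some of those lose around nine-tenths of their amount in this HLB procedure while other analytes are unaffected. That expectation has a slim basis in urine work and may not hold for this compound. Ion suppression could also explain the small peak.

She should extract pooled blank medium on both HLB and Bond Elut Plexa. Each needs unspiked blanks, three replicates with all analytes added before cleanup, and three with them added afterwards. Expressing the before area as a percentage of the after area gives recovery. Dividing the after area by a solvent standard's area gives the matrix factor, which separates suppression from extraction loss.

If recovery is poor, the load and wash fractions will reveal breakthrough, and a further methanol elution will reveal material left behind. She can then select a sorbent or eluent, watching the polar neutral metabolites, which may suffer on Plexa. The spike should then be recalculated from recovery times matrix factor.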